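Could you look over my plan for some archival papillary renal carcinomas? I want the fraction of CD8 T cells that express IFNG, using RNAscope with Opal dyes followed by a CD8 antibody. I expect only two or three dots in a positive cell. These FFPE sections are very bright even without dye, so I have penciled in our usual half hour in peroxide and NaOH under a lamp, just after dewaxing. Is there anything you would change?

Your sections would meet alkali before the probes have bound. That impairs staining, probably through RNA degradation, and with only two or three dots per cell, losing a few would turn positive T cells into apparent negatives.

Move that treatment to the gap between AMP3 and the first HRP reagent. The completed amplification trees withstand it well enough for counting, and there is no added enzyme or dye to harm yet.

Pretreat normally, keeping the kit's peroxide block, then hybridize and amplify. Following a PBS rinse, lay the slides in a clear dish of freshly mixed 4.5% hydrogen peroxide and 24 mM NaOH in PBS, and give them 30 minutes on a white lightbox. Wash well in sterile deionized water and then wash buffer. Develop the Opals, and stain CD8 afterward.

This order has not been shown to preserve every dot. Try POLR2A and dapB on neighboring sections, treated and untreated, at fixed exposures. You want darker tissue, steady POLR2A counts and blank dapB. If counts slip, reduce the time and keep the position.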